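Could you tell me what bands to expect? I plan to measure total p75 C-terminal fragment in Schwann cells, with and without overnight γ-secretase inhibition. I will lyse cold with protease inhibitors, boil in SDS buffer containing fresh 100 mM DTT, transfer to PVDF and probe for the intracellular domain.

Whenever one band stands for a whole pool, I ask whether some protein could be stuck in larger material. This fragment can indeed smear and lose monomer signal, probably through aggregation, when reductant is omitted to save its Cys257-linked dimer. People who need both forms use 1% β-mercaptoethanol, which clears the smear and spares the dimer.

That difficulty depends on an unreduced sample, however, and yours will be boiled in 100 mM DTT. The dimer should collapse into monomer, which is just what a total measurement needs. Run it as planned, and expect the fragment near 25–30 kDa, well below the full-length receptor and stronger after inhibition.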